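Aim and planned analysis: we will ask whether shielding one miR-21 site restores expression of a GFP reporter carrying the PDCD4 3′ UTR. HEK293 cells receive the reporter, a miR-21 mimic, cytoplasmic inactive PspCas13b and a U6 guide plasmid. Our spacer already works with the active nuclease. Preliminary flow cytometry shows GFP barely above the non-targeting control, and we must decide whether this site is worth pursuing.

Flat readings can arise because U6 guides remain mainly nuclear, leaving cytoplasmic Cas13b short of guide. Before dismissing the site, we will express capped, exportable guides from a U1 cassette. This comprises the roughly 400 bp human promoter, an initial adenosine, the 30-nucleotide spacer and direct repeat, about ten native downstream nucleotides, and the 3′ box. No snRNA body remains, including the Sm site and stem-loop 4. Keeping protein and spacer unchanged, we will compare each promoter's GFP recovery against its own non-targeting control. Protection from endogenous miRNA is untested and would need checking without mimic.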